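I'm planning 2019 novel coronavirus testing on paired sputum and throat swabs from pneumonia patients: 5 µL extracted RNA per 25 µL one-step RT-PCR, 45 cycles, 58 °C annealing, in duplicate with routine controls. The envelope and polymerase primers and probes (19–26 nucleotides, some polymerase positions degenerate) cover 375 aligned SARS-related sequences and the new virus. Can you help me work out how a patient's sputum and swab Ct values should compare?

I start by picturing a viral RNA molecule in a patient with pneumonia. If it is made in the lower airways, it sits inside a virion or shed cell, accumulating in mucus until it is coughed up with many others. Its counterpart in the throat has to be rubbed off a small patch of mucosa, released from the swab and diluted into a few millilitres of medium. By the time pneumonia develops, throat shedding is often falling too.

Next comes the wait for extraction, and I wonder whether the RNA survives among sputum's nucleases. While it is wrapped in nucleocapsid and envelope, it is largely protected over ordinary refrigerated delays. When lysis buffer opens that shelter, it also denatures the nucleases. Only a short stretch needs to remain intact, so I doubt that degradation would reverse the comparison.

During extraction, the molecule could stay trapped in mucus or emerge alongside inhibitors. Losing half the signal costs just one cycle, though. To erase a tenfold to hundredfold starting advantage, sputum would have to lose 90–99% of its signal relative to the swab. That can happen with a very viscous specimen, but it is unlikely after proper liquefaction and extraction, and a spiked internal control would usually flag it. Once in the reaction, the molecule meets the same primers whichever site it came from, so the degenerate positions favour neither specimen.

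I therefore expect sputum to give the lower Ct in most pairs, by roughly three to seven cycles, with each 3.3 cycles representing about tenfold more RNA in the reaction. Some patients will be sputum-positive and swab-negative, while a few pairs will tie or reverse, especially early in illness or when the sputum is mostly saliva. I would compare envelope with envelope and polymerase with polymerase, and would not exclude infection on a negative swab alone.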